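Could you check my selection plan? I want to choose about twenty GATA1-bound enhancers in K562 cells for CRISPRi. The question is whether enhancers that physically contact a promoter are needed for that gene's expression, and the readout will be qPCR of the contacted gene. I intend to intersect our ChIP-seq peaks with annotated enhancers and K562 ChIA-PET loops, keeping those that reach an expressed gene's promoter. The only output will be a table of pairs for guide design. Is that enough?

Yes, that filter suits your question.

Leaving out unlinked peaks causes trouble when human transcription factor peaks feed a Gene Ontology enrichment test. There, an enhancer map significantly improves on nearest-gene assignment only if the leftover distal peaks go to their nearest gene. Your output, though, is a table of individual pairs, each of which must have evidence of contact. You have no enrichment statistic to weaken, and a pair added on proximity alone would fail your entry requirement.

Intersect reproducible GATA1 peaks with the enhancers, and keep the enhancers that overlap one loop anchor while the other anchor overlaps a promoter. Require enough expression for qPCR to detect a decrease. Rank the pairs by loop support and peak strength, and avoid enhancers so close to a promoter that CRISPRi could silence it directly. Include non-targeting guides as negative controls and promoter-targeting guides as positive controls.

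Contact makes each pair a candidate, and your knockdowns will test whether it is functional. Set the unlinked peaks aside and design guides for your top twenty pairs.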